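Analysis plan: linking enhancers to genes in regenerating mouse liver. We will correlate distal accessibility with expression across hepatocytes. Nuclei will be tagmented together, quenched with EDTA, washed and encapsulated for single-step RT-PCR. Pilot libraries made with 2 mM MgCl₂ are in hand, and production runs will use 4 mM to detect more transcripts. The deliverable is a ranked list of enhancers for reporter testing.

Linkage requires clean peaks. Higher magnesium lowers the fraction of reads in peaks (FRiP), apparently because Tn5 and adapters persist through washing. Production mix will therefore contain, at final droplet concentrations, 4 mM MgCl₂, 1 µM unamplifiable duplex decoy to sequester Tn5, and 0.5 µM 3′-blocked adapter-complementary oligonucleotide to suppress stray priming. Because performance in liver is unconfirmed, one preparation will first be run at 2 mM and at 4 mM with neither, either or both additives. Linkage will proceed once depth-matched FRiP approaches the 2 mM level with the RNA gain retained.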